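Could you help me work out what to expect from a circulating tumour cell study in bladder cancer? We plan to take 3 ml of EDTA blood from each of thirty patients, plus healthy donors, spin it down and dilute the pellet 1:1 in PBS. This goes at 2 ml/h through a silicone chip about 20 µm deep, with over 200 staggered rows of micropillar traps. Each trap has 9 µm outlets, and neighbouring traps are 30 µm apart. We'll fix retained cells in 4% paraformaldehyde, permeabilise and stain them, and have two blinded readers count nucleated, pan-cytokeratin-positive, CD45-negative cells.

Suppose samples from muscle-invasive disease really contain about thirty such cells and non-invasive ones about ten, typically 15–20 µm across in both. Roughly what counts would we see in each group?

Let's follow thirty cells from the tube to the count. Spinning sends them down with the blood cells, mostly into the buffy coat, so we keep them provided we remove only plasma and leave that interface intact. Dilution changes their concentration but not their number. A few will stick to tubing or settle during a run of roughly one and a half to three hours, so gentle mixing and a final rinse help.

Next, could they miss the traps? A 15–20 µm cell fits through a 30 µm gap, but it faces over 200 staggered rows. Even an illustrative 2% chance of capture per row gives about 98% overall. Could the flow instead squeeze it through a 9 µm outlet? It would have to deform to about half its diameter, including a large, relatively stiff nucleus. The exact force depends on chip width, which we haven't specified, but the open gaps divert flow around an occupied trap and limit the pressure across the cell. A cell that slips through also gets many more chances. Losing most would require failure row after row, which seems unlikely for cells this large. The same gaps let blood cells pass and reduce clogging.

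Finally, we fix, permeabilise and wash. Some cells may dislodge or stain too weakly to score, but our supposed cells are cytokeratin-positive, and retained leukocytes are largely excluded by CD45. Since both groups have the same cell size, we expect similar fractional losses.

Allowing a rough overall recovery of 70–90%, we should see about 21–27 cells per muscle-invasive sample and 7–9 per non-invasive sample, with healthy donors at or near zero. Individual counts will scatter, but the roughly threefold difference should survive. Spiking a known number of bladder cancer cells into donor blood would refine that recovery estimate.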